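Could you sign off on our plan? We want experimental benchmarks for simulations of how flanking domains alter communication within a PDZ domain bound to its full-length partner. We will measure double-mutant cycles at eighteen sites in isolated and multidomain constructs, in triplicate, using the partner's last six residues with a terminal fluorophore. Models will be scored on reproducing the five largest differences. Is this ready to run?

Your measurements use a trimmed, tagged proxy, while the models contain the intact molecule. A coupling is a property of all the pieces together, so replacing one piece can change what seems to be the contribution of another.

In your case, the five largest differences might require the short fluorescent ligand as much as the flanking domains. You could then reject a good model for failing to reproduce something absent from the complex it simulates. Triplicates would not warn you. Strong distal couplings can disappear on extending a peptide, although affinity hardly moves. How widely this happens is unknown, as is the reason, but a benchmark should be checked for it.

Add a natively extended peptide of about fifteen residues, with the same substitution, before you start. Run both constructs with it for at least the five scoring sites and a few sites with negligible coupling. Inspect the traces, since the short peptide may give two phases where the long one gives one, and calculate Kd from on and off rates belonging to the same conformation. Then score the models on between-construct differences that hold with both peptides, and tabulate the others separately with the ligand's length and label.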